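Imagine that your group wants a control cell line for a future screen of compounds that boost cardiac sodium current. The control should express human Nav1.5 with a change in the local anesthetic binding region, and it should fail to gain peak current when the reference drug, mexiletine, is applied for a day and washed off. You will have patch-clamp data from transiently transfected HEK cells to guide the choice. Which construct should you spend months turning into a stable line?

Your leading candidate is Y1767A, which loses this slow increase. The familiar acute-block mutant, F1760A, still gains current, so your supposed negative control would respond.

Before committing, split wild-type and mutant transfections between mexiletine and vehicle. Confirm that wild type responds, and test the construct-by-treatment interaction. Losing the response shows that Y1767 matters, but does not show that the drug binds there. New screening compounds may behave differently, so test them against both residues. Once your recordings confirm the loss with mexiletine, build the line from Y1767A.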